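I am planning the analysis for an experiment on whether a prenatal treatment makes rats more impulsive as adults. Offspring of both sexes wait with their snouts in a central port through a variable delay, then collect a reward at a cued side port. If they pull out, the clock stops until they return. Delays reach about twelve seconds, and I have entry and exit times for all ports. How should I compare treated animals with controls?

Plan on two main outcomes. Early side-port entries alone can underestimate an impairment, because rats abandon early responses roughly two to seven times as often as they finish them.

Sort every withdrawal before the cue by what happens next. A quick return to the center with no side visit is a premature initiation. Reaching a side port before the cue is a false alarm. With group labels hidden, inspect withdrawal durations and set limits that remove sensor flicker and long absences. Check video if you can, since harsh filtering deletes real initiations.

Drop correction trials, and express each outcome as events per trial for each rat, counting repeats within a trial. Keep short and long delays apart so that easy trials do not dilute an effect. Four seconds is a reasonable boundary, provided you fix it in advance.

Test treatment, delay and their interaction, accounting for sex, litter and repeated measures. Check for extreme animals, and compare completed trials and reaction times.

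Report both outcomes, as initiations will not necessarily be the more sensitive. Use a separate activity test if you need to distinguish impulsivity from hyperactivity.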